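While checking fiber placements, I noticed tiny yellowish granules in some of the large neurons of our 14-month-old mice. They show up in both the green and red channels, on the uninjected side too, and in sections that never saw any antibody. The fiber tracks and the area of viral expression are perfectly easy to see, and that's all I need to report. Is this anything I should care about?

No, that's almost certainly lipofuscin, and it's normal in 14-month-old mice. It's a pigment that builds up in lysosomes with age, especially in large neurons, and it fluoresces across a broad range of wavelengths. Seeing it in both channels, on the uninjected side and without any antibody is just what you'd expect.

Since the tracks and the area of expression are clear, carry on with your placements. There's no need to treat the sections or run extra controls. Just draw the expression boundary from the signal that's specific to your reporter's channel, using the uninjected side as your reference. If the granules show in a figure, a few words in the legend identifying them as age-related autofluorescence will do.

It would only matter if you later wanted to count faintly labeled cells or small puncta in mice this old. In that case, a quencher such as TrueBlack or Sudan Black B would help.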